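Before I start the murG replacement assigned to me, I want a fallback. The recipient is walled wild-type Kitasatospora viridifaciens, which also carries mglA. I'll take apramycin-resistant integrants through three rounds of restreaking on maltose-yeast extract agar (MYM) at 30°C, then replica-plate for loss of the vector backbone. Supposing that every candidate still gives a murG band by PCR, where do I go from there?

My instinct would be to add more rounds, but each would ask the mutant to arise in the same surroundings. If surroundings block a newcomer's establishment, I'll keep collecting whichever cells have escaped the change, however well the intended mutant might grow later on. A run of failures then looks like proof that the gene is indispensable.

Here the escapees would be cells retaining murG on at least one of their several chromosomes. I'd be tempted to give up on MglA as a replacement, and I'd be wrong. Deletions can be obtained on high-sucrose LPMA, and afterwards they grow and sporulate on the MYM that failed to yield them. That is an empirical finding for this one gene, with no established explanation.

The fallback, which I may as well start now, is to reintroduce the construct and select on LPMA containing 20% sucrose. I'll overlay with 50 µg/mL apramycin at about 20 hours and give colonies up to two weeks. All restreaking and replica plating will be on LPMA, because the gene disappears at the second crossover. When sensitive PCR no longer detects murG, I'll move the clones promptly to MYM and check for normal hyphae beside the parent after a week.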